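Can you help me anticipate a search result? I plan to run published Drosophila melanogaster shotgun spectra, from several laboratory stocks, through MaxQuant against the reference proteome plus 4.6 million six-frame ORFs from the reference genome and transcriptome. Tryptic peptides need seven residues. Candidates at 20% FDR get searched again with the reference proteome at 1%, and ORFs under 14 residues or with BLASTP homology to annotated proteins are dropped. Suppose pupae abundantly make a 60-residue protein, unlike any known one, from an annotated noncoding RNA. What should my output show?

What the search detects is a match between fragment spectra and database peptides. This ORF should be in my six-frame database, and 60 residues with no known homolog passes both filters. An abundant protein that size will usually give a few usable tryptic peptides, provided pupal samples are included and their preparation retained small proteins.

Could stock polymorphisms mimic it? A variant peptide from a known protein would have to fit an unrelated ORF by chance, since close relatives are removed by BLASTP. That might cause scattered single hits, but hardly several distinct peptides from one ORF.

Preselecting candidates can also make the second search's 1% FDR optimistic for novel ORFs. So if the protein were absent, I would still expect some weak, isolated matches, but no convincing cluster at this locus.

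I expect the output to show the protein as a novel ORF mapping to the annotated noncoding RNA, with roughly one to four unique peptides, repeated good spectra and signal concentrated in pupae. I would check its predicted digest and confirm the best spectra against synthetic peptides, especially if only one peptide supports it.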